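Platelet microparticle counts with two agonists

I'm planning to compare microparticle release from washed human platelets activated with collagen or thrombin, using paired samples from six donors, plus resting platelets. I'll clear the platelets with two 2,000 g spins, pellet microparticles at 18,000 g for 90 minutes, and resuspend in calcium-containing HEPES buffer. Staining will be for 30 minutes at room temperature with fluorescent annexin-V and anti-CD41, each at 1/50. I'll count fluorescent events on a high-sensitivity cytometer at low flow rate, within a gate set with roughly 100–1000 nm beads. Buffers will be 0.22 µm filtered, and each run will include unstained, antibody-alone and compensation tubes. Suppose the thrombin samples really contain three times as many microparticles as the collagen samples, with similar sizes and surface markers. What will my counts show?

I'll lose some large vesicles in the clearing spins and leave some small ones behind at 18,000 g, and the bead gate will only approximate vesicle size. But with similar sizes and markers, I should recover and detect the same fraction for both agonists, preserving the ratio.

What about aggregates of antibody or annexin-V? They could fall inside my gate, and filtering the buffer won't remove those in the reagent stocks. They would add a similar background to each sample, compressing the difference. If that background were a tenth of the collagen count, I'd get 3.1 divided by 1.1, or about 2.8-fold. To pull the result down to twofold, it would have to equal the entire collagen count. That seems unlikely with concentrated vesicles from activated platelets. My antibody-alone tubes would expose antibody aggregates on that scale, and the stained resting samples put an upper limit on background from both reagents.

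I also wonder about several vesicles crossing the laser together, which would undercount the richer sample. A sensitive instrument at low flow makes serious coincidence less likely, and I can confirm that a twofold dilution of a thrombin sample halves its count.

So, comparing equal acquired volumes from matched platelet inputs, I expect roughly three times as many microparticle events with thrombin as with collagen, and the fewest from resting platelets. The absolute counts will underestimate total release, but the comparison should hold.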